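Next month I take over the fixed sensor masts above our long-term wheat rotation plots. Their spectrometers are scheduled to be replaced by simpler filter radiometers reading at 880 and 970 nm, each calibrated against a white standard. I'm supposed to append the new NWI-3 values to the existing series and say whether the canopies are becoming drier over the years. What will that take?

A step at the changeover could pass for a trend, even with white calibration. Wheat NWI-3 offsets are known, from a passing report, between two optical builds of one spectrometer. My radiometers need their own test.

Before anything comes down, I'll have each old and new sensor view the same canopy simultaneously, through wet and dry conditions. Where their differences are systematic and rival the trend of interest, I'll try removing the mean difference, then verify on other plots. I won't assume that correction lasts across seasons. Without overlap, I'll analyze the two periods separately.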